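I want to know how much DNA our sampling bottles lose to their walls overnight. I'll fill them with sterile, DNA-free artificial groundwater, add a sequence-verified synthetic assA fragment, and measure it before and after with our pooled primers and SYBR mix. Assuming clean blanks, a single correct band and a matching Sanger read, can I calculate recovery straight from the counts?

With real well water, I'd hesitate. Broad assA primers acting on community DNA can give a mixed product behind a good band and read, and the dye would count all of it. I'd want to know what share of clones was target.

My bottles contain just one known template, though. There are no unrelated genes to amplify, and the blanks and gel cover primer dimers. Cloning would add nothing useful. I'll read copies from the standard curve and report recovery as the final count divided by the starting count.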